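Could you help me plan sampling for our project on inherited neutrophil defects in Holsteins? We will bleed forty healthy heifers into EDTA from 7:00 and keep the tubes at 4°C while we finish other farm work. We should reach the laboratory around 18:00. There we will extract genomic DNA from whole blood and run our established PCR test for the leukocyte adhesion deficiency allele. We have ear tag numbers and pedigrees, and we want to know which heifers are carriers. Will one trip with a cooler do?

The usual approach is to chill the morning's blood and process it that evening, and its flaw is that cold does not keep neutrophils alive. In either EDTA or acid citrate dextrose, expect roughly a third to be apoptotic by twelve hours. Anyone measuring viability, phagocytosis or oxidative burst should therefore arrange to start isolation within three hours of the first bleed.

Your measurement, however, is a genotype. A heifer's alleles stay the same whether her neutrophils are alive or dying, and EDTA blood refrigerated for a day gives ample DNA for PCR. One trip will do, and I would proceed as follows.

1. Label each tube and check it against the ear tag at the chute. A swapped identity is the error most likely to give you a wrong carrier list.
2. Use a fresh needle for every heifer, fill the tube to its mark and invert it gently several times. Clots make extraction less reliable.
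3. Keep the tubes at about 4°C, finish your farm work and bring them back together. You do not need a courier.
4. Extract DNA that evening or the next morning with your normal whole-blood kit, including an extraction blank. Freeze a spare aliquot of each sample so that repeats do not require another visit.
5. Check DNA concentration and purity, then run your PCR with a known carrier, a known noncarrier and a no-template control. These show that the test distinguishes the genotypes and that the reagents are clean.
6. Repeat any weak or ambiguous result, and compare the calls with the pedigrees. Resample an animal if her result conflicts with her parents' known genotypes.

Once the controls behave as expected, report the carriers as usual. The eleven hours in the cooler call for no correction.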